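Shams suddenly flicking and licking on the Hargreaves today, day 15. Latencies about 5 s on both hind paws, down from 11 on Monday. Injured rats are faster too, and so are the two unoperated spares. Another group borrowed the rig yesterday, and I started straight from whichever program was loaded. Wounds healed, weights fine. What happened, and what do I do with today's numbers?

The other group almost certainly left the lamp at a higher intensity. Faster responses in both paws of every group, including unoperated rats, point to the rig.

Record the loaded settings before changing anything, and compare them with Monday's, including glass temperature if it's heated. Restore your program and cutoff, then check that the spares are back near 11 s. If not, check lamp output with a radiometer, room temperature and lingering odours.

Keep today's numbers on file, but exclude the whole session as a documented equipment deviation, without rescaling. Inspect the paws for redness or blistering, and involve the vet if you find any. Otherwise, retest everyone in 24 to 48 hours and report the actual day. Taping your settings to the rig should prevent a repeat.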